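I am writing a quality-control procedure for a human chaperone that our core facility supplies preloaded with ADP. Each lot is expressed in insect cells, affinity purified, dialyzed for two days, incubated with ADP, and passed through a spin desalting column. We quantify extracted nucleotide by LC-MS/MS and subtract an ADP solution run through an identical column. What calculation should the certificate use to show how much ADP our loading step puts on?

Reserve part of every lot before loading, because the chaperone may arrive with insect-cell nucleotide attached. Even urea purification followed by dialysis does not guarantee removal, and your procedure is gentler. Your present blank measures only free ADP slipping through the column, so a failed loading could pass inspection.

Extract one reserved portion immediately. Take another through a mock loading without ADP, with a buffer tube beside it. Use identical columns, assay the protein in each eluate, and extract with 80% methanol containing labeled internal standards. Measure ATP too, resolving it chromatographically from ADP, and inject solvent ahead of the unloaded samples.

The certificate needs three entries with replicate uncertainties. Final occupancy is loaded sample minus ADP blank, in moles per mole of recovered monomer. Starting occupancy is mock-loaded sample minus buffer, divided by its own recovered monomer. Their difference is the net amount loaded. Never reuse a previous lot's starting value.

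If starting occupancy is substantial, added ADP may replace host ADP without changing the total. Track that exchange with ADP labeled differently from your internal standard.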